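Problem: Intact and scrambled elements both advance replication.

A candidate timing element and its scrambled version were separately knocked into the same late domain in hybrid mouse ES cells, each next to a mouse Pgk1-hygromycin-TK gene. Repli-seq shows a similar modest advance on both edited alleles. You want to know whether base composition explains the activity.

Crediting base composition would overlook the marker that both lines share. Mouse PGK alone can make a late domain replicate earlier. Rebuild both inserts with human PGK, which usually does not, and check the species by sequencing. Keep the transcript short, terminated and facing away from long genes, or human PGK may advance timing as well. Direct evidence for the swap is limited to one locus, so also make a marker-only line at yours. Interpret the elements once that line's allelic timing difference matches the parent's within replicate variation.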